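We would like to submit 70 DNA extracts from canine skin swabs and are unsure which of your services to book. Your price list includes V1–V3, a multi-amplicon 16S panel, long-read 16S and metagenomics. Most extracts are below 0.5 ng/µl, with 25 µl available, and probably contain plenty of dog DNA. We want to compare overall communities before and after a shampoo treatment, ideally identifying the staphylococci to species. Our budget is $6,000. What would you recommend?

I would book the multi-amplicon 16S panel. Targeted PCR copes well with dilute, host-rich extracts, and several regions give a broad community profile with a better chance of separating staphylococci. Your concentrations include dog DNA, so bacterial input may be very low.

Start with 16S qPCR and a pilot of six to eight extracts spanning your range, using 2 to 5 µl per reaction. Include extraction blanks, an unused swab if available and a diluted mock community. For the main run, keep each dog's before and after samples in the same batch.

Even full-length 16S struggles to separate S. pseudintermedius from its closest relatives. If that distinction matters, reserve 10 µl for species-specific qPCR or staphylococcal tuf amplicon sequencing. Quantifying by qPCR also helps show whether the shampoo reduced bacterial load, which proportions cannot.

V1–V3 is a good alternative if cheaper, as it performs well for skin staphylococci. Long-read 16S is worthwhile only if the pilot shows enough intact bacterial DNA. I would skip metagenomics, because you would mostly pay to sequence dog.

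Allowing for 80 libraries including controls, you have $75 each. Aim for a quote near $60, leaving $1,200 for the pilot and qPCR, and choose V1–V3 if the panel exceeds that.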